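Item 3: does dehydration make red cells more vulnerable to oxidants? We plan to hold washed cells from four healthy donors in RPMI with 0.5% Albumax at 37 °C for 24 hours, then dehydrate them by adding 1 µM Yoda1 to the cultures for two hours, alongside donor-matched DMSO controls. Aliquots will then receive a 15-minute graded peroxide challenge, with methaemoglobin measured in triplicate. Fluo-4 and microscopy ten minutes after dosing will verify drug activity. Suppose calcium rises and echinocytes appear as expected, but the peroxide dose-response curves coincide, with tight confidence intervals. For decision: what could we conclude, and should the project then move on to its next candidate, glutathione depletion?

Fluo-4 reports a rise in intracellular calcium, and microscopy reports a change in shape, both at ten minutes. The methaemoglobin curves compare oxidation in treated and control cells nearly two hours later. Reading coincident curves as evidence about dehydration requires that calcium entry through Piezo1 opened Gardos channels, that potassium, chloride and water left, and that the cells were still shrunken when they met the peroxide.

The expected early results would rule out inactive drug, complete sequestration by Albumax, or cells made unresponsive by a day in culture. Donor matching and tight intervals would make noise an unlikely explanation, and a graded challenge guards against relying on one saturating dose. None of these measures water loss, however. Echinocytes can form at normal volume, because calcium alters membrane lipids and the cytoskeleton. Piezo1 also admits sodium, which is abundant in RPMI, so sodium gain could offset potassium loss. The medium contains only about 0.4 mM calcium, and the balance of these fluxes over two hours cannot be inferred from an early fluorescence signal. The cells might shrink and stay shrunken, shrink and recover, or never shrink appreciably, and all three could pass the planned verification.

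The supportable conclusion would therefore be that this Yoda1 treatment did not change peroxide-induced methaemoglobin formation in these donors. Dropping dehydration on that basis risks discarding a hypothesis after comparing two equally hydrated sets of cells.

The move to glutathione depletion should wait on one added measurement: mean cell haemoglobin concentration, from haemoglobin and spun haematocrit, in treated and control aliquots at two hours, in the medium used for the challenge. If it has clearly risen across donors and the curves still coincide, record that dehydration of that degree does not increase vulnerability by this readout, and move on. If it has not, the question remains untested, and the challenge should be repeated on cells shrunk by another method, such as valinomycin in low-potassium buffer, with the same measurement confirming the water loss.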